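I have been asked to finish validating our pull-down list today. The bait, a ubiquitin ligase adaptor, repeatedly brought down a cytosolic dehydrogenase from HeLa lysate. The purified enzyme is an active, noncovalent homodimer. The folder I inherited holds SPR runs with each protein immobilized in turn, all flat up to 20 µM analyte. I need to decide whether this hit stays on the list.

Normally I would drop a hit after two negative orientations, but both runs presented assembled dimer. The bait may recognize the buried interface, exposed on free subunits in lysate. I will amine-couple the enzyme sparsely, pulse with 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2, and confirm in running buffer that the immobilized response halves. Then I will reinject bait, with unrelated proteins as stickiness controls. Specific, concentration-dependent binding keeps the hit, and a negative counts only after halving. Precedent is thin, so the chip must decide.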